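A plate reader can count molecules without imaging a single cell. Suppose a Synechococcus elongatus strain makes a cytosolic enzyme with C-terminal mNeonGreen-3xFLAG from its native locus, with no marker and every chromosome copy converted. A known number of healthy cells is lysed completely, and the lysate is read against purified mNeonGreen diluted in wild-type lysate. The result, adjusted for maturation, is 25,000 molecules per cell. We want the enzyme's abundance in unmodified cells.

Follow the signal from its source. Let an unmodified cell contain W copies. Tagging changes the steady-state amount by a factor r, leaving T = rW. If a fraction m fluoresces, each with brightness b, then n cells give the background-subtracted signal

F = n × b × m × r × W.

Cell counting supplies n, the standard supplies b, and the maturation adjustment supplies m. Thus F/(nbm) yields rW, and one division remains:

W = T/r.

Stopping at T silently assumes r = 1. For this organism and tag, expect r near 0.5, even for core metabolic enzymes. The estimate is therefore 25,000/0.5, or about 50,000 copies.

Correlation with published abundances cannot test r, because multiplying every value by the same positive constant leaves a correlation unchanged.

The value 0.5 is only lightly supported, and an individual protein may show no loss. To obtain r itself, compare shared native peptides by mass spectrometry in about four matched cultures per strain, normalized to the bulk proteome. Other organisms, tags or termini need their own ratio.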